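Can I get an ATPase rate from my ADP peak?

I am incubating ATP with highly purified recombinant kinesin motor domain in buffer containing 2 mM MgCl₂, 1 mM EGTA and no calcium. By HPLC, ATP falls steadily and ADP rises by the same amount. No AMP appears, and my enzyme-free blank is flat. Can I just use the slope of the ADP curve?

Best answer: Such curves arise because kinesin converts ATP to ADP and stops there. ADP buildup is ambiguous in nucleotidase mixtures, such as that released from bladder lamina propria, where EGTA with magnesium can hasten ATP hydrolysis while blocking ADP hydrolysis. Reports vary, so anyone using a mixture should test each substrate separately. Your purified motor has no second step, so go ahead. Fit the early linear rise in ADP concentration, subtract the blank slope, and divide by the motor concentration to get turnover per head.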